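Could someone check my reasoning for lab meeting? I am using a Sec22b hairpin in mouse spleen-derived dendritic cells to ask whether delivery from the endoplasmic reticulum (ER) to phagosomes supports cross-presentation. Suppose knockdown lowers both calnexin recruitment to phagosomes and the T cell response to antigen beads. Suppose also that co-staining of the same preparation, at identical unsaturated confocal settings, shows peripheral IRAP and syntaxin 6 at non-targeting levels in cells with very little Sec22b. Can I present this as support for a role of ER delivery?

**Best answer:** Yes, that is a reasonable reading of those results.

The case to worry about is one where knockdown also strips away storage endosome markers. In mouse bone marrow-derived dendritic cells grown with GM-CSF, hairpin TRCN0000115089 leaves hardly any peripheral IRAP or syntaxin 6 staining, although TAP and LAMP appear normal. Since a lack of IRAP by itself makes phagosomes mature faster and impairs cross-presentation, a weak T cell response in such cells cannot simply be credited to the ER route.

Your co-staining answers that concern. Both markers are at control levels in the very cells that have little Sec22b, so the signal is not coming from neighbours that escaped knockdown. Your imaging settings also allow a fair comparison. Loss of these markers is therefore not a competing explanation in your preparation.

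Show the per-cell marker values against Sec22b next to the calnexin and T cell data, with the non-targeting control throughout. Then go ahead and present the experiment as supporting a role for ER delivery.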